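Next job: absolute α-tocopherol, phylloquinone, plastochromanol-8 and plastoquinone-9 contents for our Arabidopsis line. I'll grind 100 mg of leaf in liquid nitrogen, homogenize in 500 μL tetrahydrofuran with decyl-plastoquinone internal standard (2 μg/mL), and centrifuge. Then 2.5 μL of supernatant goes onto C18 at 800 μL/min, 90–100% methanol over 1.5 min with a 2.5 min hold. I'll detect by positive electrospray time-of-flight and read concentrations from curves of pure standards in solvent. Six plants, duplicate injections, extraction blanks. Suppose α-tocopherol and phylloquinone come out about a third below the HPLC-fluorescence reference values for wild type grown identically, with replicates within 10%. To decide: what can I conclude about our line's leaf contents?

Your calculation assumes that each analyte responds the same way, relative to the internal standard, in leaf extract as in clean solvent. That is doubtful here. Tetrahydrofuran extracts chlorophylls, galactolipids and phospholipids along with your targets, and each injection carries roughly 0.4–0.5 mg of leaf equivalent into a four-minute separation without cleanup. Tocopherol and phylloquinone ionize poorly by electrospray and compete badly with abundant co-eluting lipids. Suppression of a third is entirely plausible, so it could account for your whole difference.

Decyl-plastoquinone corrects for volume and injection differences, but it elutes at its own time and meets different competitors, so it cannot be assumed to correct suppression of the others. Agreement within 10% doesn't help, because similar leaves give similar bias, and extraction blanks contain no leaf matrix. The fluorescence reference has no ionization step, so you have changed both genotype and method. Incomplete extraction could also lower the values, but losing a third from finely ground leaf in such a good solvent is less likely.

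You therefore can't conclude that the line is deficient, or report these as absolute contents. Ion suppression is the leading suspect, and the true contents could well be normal. The plastochromanol-8 and plastoquinone-9 values are also unvalidated, and can't share a single correction factor with the others.

Run wild type alongside your line through this same procedure. If it also reads a third low, the gap belongs to the method. For absolute contents, spike each analyte into finished extracts of both genotypes at several levels and compare the slopes with those in solvent. A slope ratio near 0.67 would explain the shortfall. Then quantify by standard addition or co-eluting isotope-labelled standards, or measure your line by the reference HPLC-fluorescence method. Only a deficit that survives this should be attributed to the plants.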